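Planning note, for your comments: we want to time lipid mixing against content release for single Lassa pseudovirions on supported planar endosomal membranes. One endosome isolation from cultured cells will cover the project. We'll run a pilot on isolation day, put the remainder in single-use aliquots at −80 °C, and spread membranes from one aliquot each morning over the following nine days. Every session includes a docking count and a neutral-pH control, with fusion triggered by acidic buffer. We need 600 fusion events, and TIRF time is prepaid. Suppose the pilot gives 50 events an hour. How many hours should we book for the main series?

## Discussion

Dividing 600 by 50 gives 12 hours, provided the pilot represents the main series. However, the pilot uses fresh endosomes, whereas every later session uses material that has been frozen and thawed. Single-use aliquots prevent repeated thawing, and nine days at −80 °C should cause little further aging, so the concern is that first freeze.

Freezing can rupture vesicles, aggregate them and disturb their proteins, changing how they spread and which face ends up exposed. Lassa fusion is helped by accessible LAMP1 and by late endosomal lipids. Those molecules should survive chemically, but their presentation in the planar membrane might not, and efficient pore opening could suffer even where lipid mixing continues.

The planned controls would not necessarily reveal this. Particles can dock through other attachments on a membrane that supports fusion poorly, so a normal docking count proves little about yield. The neutral-pH control exposes spontaneous dye transfer or leakage, but it looks equally quiet on competent and incompetent membranes. Even acid-triggered lipid mixing could represent arrested hemifusion, which supplies no interval to content release. Sessions could therefore pass every check while producing too few usable events.

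A lower rate after thawing is a plausible risk, though its size cannot be inferred and the membranes may tolerate freezing well. With prepaid time and one isolation, 12 hours is best treated as an optimistic estimate. Freeze one aliquot on isolation day, thaw it, and run it beside the fresh pilot with the same virus, counting only particles that show both lipid mixing and content release. Then book 600 divided by that thawed rate, plus daily setup and control time. That means 12 acquisition hours if the rate holds at 50, and 24 if it halves.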